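An incision assay is meant to reveal which DNA lesions a repair enzyme can cut. In its standard buffer, APE1 cuts ordinary baseless sites but hardly touches those bearing a peptide. Yet with little magnesium and mild acidity it slowly cuts these too, for reasons unknown. Conditions established for one subject can make another seem incapable.

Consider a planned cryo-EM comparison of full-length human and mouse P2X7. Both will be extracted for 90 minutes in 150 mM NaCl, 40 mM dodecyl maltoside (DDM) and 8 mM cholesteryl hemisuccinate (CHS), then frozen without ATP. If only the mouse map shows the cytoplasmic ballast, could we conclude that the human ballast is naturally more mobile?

Two proteins of different origin are receiving one treatment, so any difference may reflect how well that treatment suits each. The mouse receptor corresponds to the ordinary lesion, the human receptor to the modified one, and the detergent mixture to the standard buffer. A preparation artefact could therefore pass for an evolutionary difference.

The analogy cannot identify the ingredient. That comes from experience with P2X7: the human receptor needs more CHS than rodent receptors, and a shortage weakens cytoplasmic density while sparing the extracellular and transmembrane domains. Extract it in 40 mM DDM with about 17 mM CHS, a working value rather than a proven optimum. Before discussing mobility, confirm intact protein on a gel and use 3D classification to find what fraction of particles shows the cytoplasmic domains.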